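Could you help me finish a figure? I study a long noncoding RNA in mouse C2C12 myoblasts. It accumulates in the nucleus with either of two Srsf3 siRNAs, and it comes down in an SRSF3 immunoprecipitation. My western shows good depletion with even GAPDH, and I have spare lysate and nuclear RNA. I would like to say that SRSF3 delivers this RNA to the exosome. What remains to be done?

First find out whether your cells still have their decay machinery. In HeLa, removing SRSF3 also lowers RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. If myoblasts behave similarly, your RNA could accumulate even though its bound SRSF3 plays no part in decay. Both siRNAs would share that effect. The evidence comes from HeLa westerns, so your cells need their own check.

1. Blot the spare lysates for all three subunits, SRSF3, RRP40 and GAPDH, beside a dilution series of control lysate. Do not substitute qPCR, because MTR4 protein can drop while its mRNA holds steady.
2. Measure a known NEXT substrate, such as a promoter upstream transcript, in nuclear RNA. Add an RRP40 knockdown as a positive control.
3. Mutate your RNA's SRSF3 sites and measure decay in undepleted myoblasts. Follow nucleus and cytoplasm, since export may change too.

If the subunits and control substrate are unchanged, this indirect route is unlikely. Otherwise, pending the mutant, write that SRSF3 promotes turnover directly or indirectly, possibly by maintaining NEXT.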